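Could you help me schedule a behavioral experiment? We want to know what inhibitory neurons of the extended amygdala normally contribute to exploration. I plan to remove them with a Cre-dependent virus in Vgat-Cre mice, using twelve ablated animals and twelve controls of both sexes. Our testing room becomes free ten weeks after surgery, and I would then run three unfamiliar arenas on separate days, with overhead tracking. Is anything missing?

Yes, you need EEG during those arena sessions. Removing these neurons from the BNST or central amygdala can leave mice epileptic well before week ten, and novelty appears to trigger attacks. Your tracker would count both a motionless seizure and the sluggish aftermath as reluctance to explore.

Fit both groups with frontal and parietal skull screws and a cerebellar reference. After recovery, sample at 1 kHz with synchronized video for several days at home, then throughout every transfer and session.

Set detection thresholds from baseline and control traces. Whenever a mouse stops, look for spiking or a large discharge that gives way to a flattened signal. Give seizure incidence by group, and calculate exploration twice, once from all the data and once omitting each seizure until the EEG recovers. Examine the sexes separately, since the limited evidence comes from males.

Even the trimmed scores may describe an epileptic brain. Because your question concerns normal function, I would switch to acute reversible inhibition or test much earlier. Keep the electrodes either way, as neither option is known to be seizure-free.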